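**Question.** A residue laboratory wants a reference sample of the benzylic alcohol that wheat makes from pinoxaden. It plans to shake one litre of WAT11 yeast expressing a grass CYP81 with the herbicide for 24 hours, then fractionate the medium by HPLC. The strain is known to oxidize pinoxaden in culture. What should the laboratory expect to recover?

**Model answer.** Entry of the herbicide into the cells is not the obstacle, since these cultures are known to oxidize it.

The difficulty is that the desired compound lies midway along a pathway, with nothing arranged to stop the reaction there. Given time, compounds in reversible exchange are drawn off into any product that cannot return.

The alcohol and its aldehyde are the exchanging pair, and the carboxylic acid is the trap. Yeast reductases therefore offer no assurance, and the alcohol fraction may be empty.

The laboratory should expect a little acid and no detectable alcohol, as is typical of this substrate with CYP81s after a day. Continued oxidation by the P450 or host enzymes is the probable explanation. Before committing a litre, it should sample a small culture at 1, 3, 6 and 24 hours, following m/z 333.181 for the alcohol and 347.160 for the acid against an empty-vector control. It should scale up only if an early harvest offers enough alcohol.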